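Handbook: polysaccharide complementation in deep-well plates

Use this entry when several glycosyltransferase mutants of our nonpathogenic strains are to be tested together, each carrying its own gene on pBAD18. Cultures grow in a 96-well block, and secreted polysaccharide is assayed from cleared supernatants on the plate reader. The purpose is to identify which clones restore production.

1. Omit glucose, because it represses the promoter.
2. Give every clone test wells at both zero and 0.2% (w/v) arabinose. Induction can erase rescue that the uninduced plasmid provides, as established for one gene, Erwinia amylovora EAMY_2231.
3. Use empty-vector mutants as negative controls, since uninduced clones can rescue.
4. Where induced rescue is poor, compare induced wild type carrying the clone or empty vector. If the clone reduces growth or polysaccharide per cell density, that failure cannot disqualify it.
5. Pass every clone that rescues reproducibly in either condition.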